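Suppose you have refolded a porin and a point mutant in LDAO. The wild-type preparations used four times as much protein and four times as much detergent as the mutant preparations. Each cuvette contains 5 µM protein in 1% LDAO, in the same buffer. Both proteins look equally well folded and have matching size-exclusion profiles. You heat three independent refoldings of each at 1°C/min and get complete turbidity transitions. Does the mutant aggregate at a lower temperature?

You can answer that directly from these curves. Scaling protein and detergent together causes trouble when it changes their concentrations in the sample being heated. A more concentrated mixture can then aggregate later despite an identical ratio, seemingly because the additional detergent more than compensates for the additional protein.

But look at what went into our cuvettes. Every one holds 5 µM protein and 1% LDAO, and every one was heated at the same speed. The bigger preparation simply left more material over. There is no concentration difference to untangle.

Go ahead and subtract the detergent blank, then fit each trace to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)]. Here A0 is the baseline, ΔA the rise, Tm the midpoint and w the width. Average the three midpoints for each protein, and report the difference with a confidence interval based on the independent refoldings. If the mutant's value is convincingly lower, conclude that it aggregates earlier under these conditions. Call these apparent midpoints, since irreversible aggregation does not measure equilibrium stability.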